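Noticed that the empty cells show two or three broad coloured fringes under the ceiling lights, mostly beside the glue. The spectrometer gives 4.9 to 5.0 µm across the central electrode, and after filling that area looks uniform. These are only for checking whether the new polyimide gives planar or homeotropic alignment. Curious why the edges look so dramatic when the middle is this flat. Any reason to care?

No, there's no reason to care for this test. Your central gap is uniform, and a small thickness change beside the glue won't alter whether the polyimide aligns planar or homeotropic.

The colours are interference between reflections from the two inner surfaces. Each full fringe represents a gap change of half a wavelength, roughly 0.27 µm, so two or three amount to only about 0.5 to 0.8 µm. Glue thickness, curing shrinkage and clamping commonly bend the glass that much near the seal. The middle varies by less than half a fringe, so it shows nearly one colour. Fluorescent ceiling lights make the effect especially vivid because their narrow spectral lines keep fringes visible at this gap. Filling largely removes them, since the liquid crystal matches the glass index much better than air does.

For the alignment check, look at the centre between crossed polarizers and rotate the cell:

1. Uniform planar alignment goes dark every 90° and is brightest halfway between.
2. Homeotropic alignment stays dark at every angle but brightens when you tilt the cell. The tilt test also distinguishes it from an empty or isotropic region.
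3. A schlieren or patchy bright texture usually means planar alignment with no preferred direction, as expected for unrubbed planar polyimide.

If you see streaks from filling, warm the cell above the clearing point and cool it slowly before judging. Ignore the millimetre or so next to the seal, where the glue can affect anchoring locally.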